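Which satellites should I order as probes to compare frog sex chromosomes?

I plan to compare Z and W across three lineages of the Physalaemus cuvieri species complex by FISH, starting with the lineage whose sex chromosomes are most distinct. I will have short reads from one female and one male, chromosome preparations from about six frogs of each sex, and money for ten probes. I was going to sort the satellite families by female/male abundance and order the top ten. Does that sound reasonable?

Map families with and without sex bias in a small first round before spending the rest. The ratio adds up copies across the genome, so a family on the long arm of Z and the short arm of W can look unbiased. Shared autosomal copies can also hide a large W cluster, and an autosomal polymorphism can take first place. Each failure is known mainly from a single family in P. ephippifer.

1. Order your highest-ratio family and two or three highly or moderately abundant families with ratios near 1. Consider the most abundant of all, although they may prove dispersed or present on every centromere.
2. Hybridize each to several females and several males, including the sequenced pair. This exposes autosomal variation that looks like sex linkage.
3. Compare signal position and strength on Z and W, accepting differences that hold across animals. Score each lineage separately, since that arm difference is absent in relatives with less differentiated or undifferentiated sex chromosomes.

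Among the remaining biased families, try the most abundant in each direction first. These can label both sex chromosomes, with an extra site on some Z chromosomes. Keep rare families with a ratio of at least 2 or no male reads in reserve. They give W-exclusive probes in the fish Megaleporinus macrocephalus, though their worth in frogs is still unknown.

Is this sure to find a marker? No. A lineage may have no satellite difference to reveal, and the best division of probes hasn't been worked out. Let the first round decide. If an unbiased probe consistently separates Z from W, or your top hit is autosomal, give a substantial share of the remaining order to highly and moderately abundant families regardless of ratio. If only the biased probe works, order more biased families next and keep the others listed.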